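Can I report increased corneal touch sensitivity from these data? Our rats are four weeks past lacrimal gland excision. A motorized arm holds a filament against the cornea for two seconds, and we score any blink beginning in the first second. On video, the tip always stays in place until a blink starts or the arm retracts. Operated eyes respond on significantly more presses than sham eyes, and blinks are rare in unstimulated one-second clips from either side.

A hasty count can mistake blinks on filament removal for responses to pressure, making a less responsive dry eye seem hypersensitive. That requires removal to come before the counted blink. Your scoring ends a full second before the arm retracts, and the tip stays on until closure starts, so every response you counted began under pressure. Keep your usual percentage of presses with a blink. Yes, you can report increased mechanical sensitivity relative to sham at this force and time point.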